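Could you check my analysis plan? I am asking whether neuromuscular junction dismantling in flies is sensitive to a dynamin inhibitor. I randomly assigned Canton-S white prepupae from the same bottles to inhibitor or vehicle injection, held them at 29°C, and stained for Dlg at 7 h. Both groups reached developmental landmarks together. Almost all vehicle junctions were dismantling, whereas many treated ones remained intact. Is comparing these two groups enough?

Subtract the vehicle group's arrested proportion from the treated group's, and get a confidence interval by resampling whole pupae. An additional genetic control matters when dynamin is blocked through GAL4 and shibire-ts, because a driver stock can stall dismantling unaided and siblings lacking it will not reveal that. Your animals are randomized Canton-S with no driver, so vehicle injection is the right reference. Go ahead and report the difference as the inhibitor's effect, without assigning it to a particular cell type.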